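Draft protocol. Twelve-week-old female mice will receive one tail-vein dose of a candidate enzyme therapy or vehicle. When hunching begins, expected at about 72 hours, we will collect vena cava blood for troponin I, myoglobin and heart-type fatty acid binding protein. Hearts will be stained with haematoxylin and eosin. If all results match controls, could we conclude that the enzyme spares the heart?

Comments. The whole judgement rests on the end of a process that starts days earlier. Differences can shrink over such a wait while the underlying fault remains. Natural killer cells in mixed blood cultures show that pattern: low oxygen suppresses their granule release early, but after a week release can match controls although killing is still impaired.

Your markers could offer similarly false reassurance. They can rise while mice seem well and be normal during illness, probably because leakage slows and the blood is cleared, with the heart still damaged. Your negative result would apply to 72 hours alone. I suggest these changes.

1. Confirm in a pilot how long the mice look normal.
2. Sample within that period at about 24 hours and again at 48, adding 6–8 hours if possible. Findings are mixed on whether troponin falls after 36 hours or persists to 48, so check which your model does.
3. Bleed vehicle controls identically at each time, and give troponin the most weight.
4. Fix heart tissue in glutaraldehyde for electron microscopy, and do not let normal stained sections overrule raised troponin.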